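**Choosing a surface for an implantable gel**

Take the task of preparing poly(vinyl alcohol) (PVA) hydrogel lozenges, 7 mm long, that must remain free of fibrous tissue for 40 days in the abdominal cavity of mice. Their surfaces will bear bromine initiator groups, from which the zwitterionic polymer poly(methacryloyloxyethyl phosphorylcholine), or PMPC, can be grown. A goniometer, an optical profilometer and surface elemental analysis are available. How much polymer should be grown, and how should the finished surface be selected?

Grow a layer only nanometres thick. On PVA in the mouse abdomen, such a brush of tethered chains barely changes wetting, yet prevents encapsulation at 40 days. A micrometre brush wets perfectly and produces scar capsules several times thicker than bare gel does. Selecting the lowest water contact angle thus selects the worst implant. The thick brush is rougher, but whether roughness or thickness itself does the harm remains unsettled.

1. Limit chain length with free initiator. Immerse the lozenges in water containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate as free initiator, 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr. The monomer-to-initiator ratio, 500/50, nominally gives ten repeat units, a workable length though not a proven optimum.

2. Bubble with argon for at least 30 minutes, irradiate at 365 nm for 20 hours, and wash thoroughly.

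3. Confirm grafting by surface phosphorus. A successful short brush looks much like bare gel in a droplet test.

4. For an inexpensive screen, prepare bare, short-brush and thick-brush samples. Measure their roughness by optical profilometry while hydrated, with the same lens and scan area. A thick brush severalfold rougher than bare gel is a reason to test the short one first, whereas a smooth one remains a candidate alongside it. If the short brush is itself much rougher, more free initiator is the first thing to try. Roughness has no validated pass mark, and bare PVA usually becomes encapsulated despite being nearly as smooth as the short brush.

5. Implant the candidates alongside bare and initiator-only lozenges for about 40 days. The bare group shows whether coating helps, and the initiator-only group separates the polymer's effect from that of the preparatory chemistry.

6. Record how often capsules form and how thick they are. Keep only a coating that beats the bare gel.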